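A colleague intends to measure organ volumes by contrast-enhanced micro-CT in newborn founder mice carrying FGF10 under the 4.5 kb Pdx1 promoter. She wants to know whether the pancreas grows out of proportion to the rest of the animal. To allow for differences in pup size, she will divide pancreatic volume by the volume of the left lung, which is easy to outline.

The denominator is an organ in which this construct is active. Roughly half of founders will have enlarged, malformed lungs, so the ratio could hide pancreatic overgrowth. A normal left lung does not clear the others, because sometimes only one lobe changes. Deaths around birth will also bias a newborn series.

She should scan at E18.5, outline every lobe separately, and check each for local expression by transgene-specific RT-PCR and in situ hybridization, reserving tissue before contrast staining. Drop the lung ratio and compare both organs with those of nontransgenic littermates.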